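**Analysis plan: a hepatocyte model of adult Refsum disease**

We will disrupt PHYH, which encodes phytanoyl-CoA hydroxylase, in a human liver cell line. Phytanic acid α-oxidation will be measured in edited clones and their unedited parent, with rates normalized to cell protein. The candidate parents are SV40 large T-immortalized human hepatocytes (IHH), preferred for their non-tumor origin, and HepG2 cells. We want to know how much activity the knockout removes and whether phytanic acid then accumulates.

Before editing, we will stain both lines for peroxisomal thiolase and catalase. Punctate catalase and normal β-oxidation will not qualify a parent, because IHH cells can show both while lacking PEX7. This receptor imports proteins with peroxisomal targeting signal 2, including thiolase and PHYH itself. An affected parent would already be markedly deficient in α-oxidation, leaving little for a knockout to remove. How far the defect extends beyond one IHH-A5 stock is unknown, so our own cells will decide the choice.

We will then measure parental α-oxidation alongside control primary skin fibroblasts, which provide a functional reference although they are not liver cells. Knockout activity will be expressed as a fraction of the activity in the qualified parent.

Any secondary ether lipid analysis will require baseline plasmalogen measurements against those fibroblasts, whatever the staining shows, since HepG2 cells can also contain almost none.

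If both proteins are punctate in IHH and α-oxidation checks out, we will edit IHH. If thiolase is diffuse while catalase is punctate, we will edit HepG2.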